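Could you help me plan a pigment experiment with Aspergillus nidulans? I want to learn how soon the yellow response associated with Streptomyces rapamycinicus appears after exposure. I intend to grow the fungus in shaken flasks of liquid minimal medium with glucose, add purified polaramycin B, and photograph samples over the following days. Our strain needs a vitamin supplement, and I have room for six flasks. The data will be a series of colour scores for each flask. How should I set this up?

Go ahead in liquid minimal medium, glucose included.

The medium needs special thought when the fungus faces a living S. rapamycinicus colony across a plate. There the yellow seems much harder to see in dense growth on minimal agar, so you would use nutrient-free agar and feed each organism from a separate plug. You, however, are adding the purified inducer yourself. Polaramycin B at about 0.5 µg/mL induces the response in liquid minimal medium even with glucose present, so your usual culture method suits the question.

1. Prepare one batch of minimal medium with glucose and your strain's vitamin. Grow the fungus as you normally do, then divide the mycelium evenly among six flasks of that medium.
2. Assign three flasks to polaramycin B and three to a fungus-only control.
3. Calculate the stock volume as the target concentration multiplied by the culture volume, divided by the stock concentration. For 50 mL at 0.5 µg/mL you need 25 µg, which is 25 µL of a 1 mg/mL stock.
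4. Add that dose to each treated flask, and add the same volume of the stock's solvent to each control. The controls will reveal any colour caused by the medium, the solvent or the age of the culture.
5. Take a sample from every flask immediately, then return all six to the same temperature and shaking speed.
6. Withdraw equal samples at fixed intervals. Photograph them in identical tubes against a white background, keeping the lighting and exposure constant.
7. Code the photographs and score them without knowing the treatment, comparing samples taken at the same time.

For each treated flask, report the onset as the interval between the last sample that matches the controls and the first that is clearly yellower.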